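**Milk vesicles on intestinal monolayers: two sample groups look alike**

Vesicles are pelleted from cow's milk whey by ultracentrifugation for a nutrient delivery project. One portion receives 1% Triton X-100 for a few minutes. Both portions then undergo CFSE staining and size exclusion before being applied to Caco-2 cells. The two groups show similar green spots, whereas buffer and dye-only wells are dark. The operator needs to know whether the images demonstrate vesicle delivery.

**Likely causes:** Some vesicles may have survived, or protein aggregates may have pelleted with them or formed during lysis. Casein is a plausible contributor. CFSE stains protein, and a sizing column lets large particles elute together, so adding Triton does not ensure a blank. Dark dye-only wells cannot exclude these causes.

**Actions:**

1. Measure particle counts and fluorescence in both eluates, and inspect them by electron microscopy.
2. If bilayers remain, estimate detergent molecules per lipid as 10^11 × microliters of 1% Triton / particle count, assuming 100 nm vesicles. Two or three may be marginal, so try more volume and time.
3. If fluorescent particles lack bilayers, try density gradient purification.
4. Recheck the eluates, dose equal volumes from equal input, and calculate the percentage remaining as 100 × (treated − dye-only) / (untreated − dye-only).

**Interpretation:** A low percentage supports a detergent-sensitive source. Otherwise, report cell-associated CFSE-labeled material and leave vesicle delivery open. The direct evidence is limited to tumor vesicles, so these remedies need testing with milk.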